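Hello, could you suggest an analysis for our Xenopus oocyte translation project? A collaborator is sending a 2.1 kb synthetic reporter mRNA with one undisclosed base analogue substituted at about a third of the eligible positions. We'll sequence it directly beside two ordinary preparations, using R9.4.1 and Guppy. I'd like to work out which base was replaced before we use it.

Rank individual sites against your ordinary preparations. Score each as mismatches / (matches + mismatches), normalize to its control value (try subtraction first), and see which base is enriched among the 100 highest versus the 100 lowest. Transcript-wide totals can deceive, as biotinylated cytidine shares pseudouridine's excess at U.

Ranking can misread 2′-O-methylation and is demonstrated on only one heavily modified synthetic template, so test a biotinylated cytidine version of your reporter. If it yields C, and your controls ranked against each other show nothing comparable, proceed with ranking. Otherwise, use mass spectrometry.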